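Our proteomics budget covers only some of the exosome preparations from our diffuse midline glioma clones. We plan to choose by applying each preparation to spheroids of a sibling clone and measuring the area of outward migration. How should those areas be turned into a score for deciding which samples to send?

Score every preparation side by side in DMSO and in a non-toxic dose of GW4869 that lowers exosome release. Spread reflects starting size, background treatment and added exosomes. Dividing by starting area adjusts for the first, and subtracting within each background isolates the last:

Gain = normalised area with exosomes − normalised area without.

In these spheroids, sibling exosomes give no detectable gain in untreated cells yet partly restore GW4869-slowed migration. Hence the DMSO score alone can discard active samples. Shortlist preparations with reproducible gains under the drug, describing them as active in inhibited cells.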